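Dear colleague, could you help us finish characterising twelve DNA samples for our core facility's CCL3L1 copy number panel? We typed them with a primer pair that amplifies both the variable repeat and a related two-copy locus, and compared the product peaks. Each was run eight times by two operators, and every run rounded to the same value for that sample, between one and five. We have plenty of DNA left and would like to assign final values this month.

Your eight runs establish precision, but they all ask the same two primers to find every copy. A copy with a variant at either binding site may never amplify, leaving a stable integer that is one too low. Here is what I would do.

First, label the current values as specific to this assay, for example "2 detected, 3 not excluded". Leave the integers as they are.

Second, type all twelve at independent sites. Use multiplex ligation-dependent probe amplification with several probes across the repeat, or bring your total to about three ratio assays with non-overlapping primer sites and different reference loci. This will tell you far more than further replicates.

Third, list the signed differences. Investigate any sample that is one lower in a single assay before combining its values. Amplify it with outer primers, clone, and sequence enough target clones to find a variant present in roughly one of N, where N is the true count. Verify that variant clones fail in your assay while normal clones work.

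Finally, assign definitive values wherever the independent markers agree.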